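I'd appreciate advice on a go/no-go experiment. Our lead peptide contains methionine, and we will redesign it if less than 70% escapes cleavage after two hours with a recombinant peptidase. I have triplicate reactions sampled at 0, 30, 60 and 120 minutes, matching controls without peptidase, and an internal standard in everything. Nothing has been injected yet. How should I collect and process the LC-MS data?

An LC-MS trace arises from molecules within a narrow mass window, so it falls whenever their mass changes. Cutting does that, but so does methionine oxidation, which leaves the chain whole. Oxidized forms can build to almost half the peptide during an incubation like yours, enough to trigger a needless redesign.

Begin with full scans at 0 and 120 minutes, looking for fragments and oxygen additions. Then acquire the parent and every oxidized full-length form in all samples. Each oxygen raises m/z by 15.999 divided by the charge. Keep the same charge states throughout, and integrate the peaks individually, as sulfoxides tend to emerge first.

Add these areas together and divide by the internal standard. Apply your 70% threshold to that ratio relative to its starting value. Your controls cannot substitute for this sum, because the peptidase preparation itself may influence oxidation.

Should the sum drift with increasing oxidation, check response factors against an oxidized standard. Before deciding, confirm any loss by finding fragments, or support resistance by showing that the enzyme digests a known substrate.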